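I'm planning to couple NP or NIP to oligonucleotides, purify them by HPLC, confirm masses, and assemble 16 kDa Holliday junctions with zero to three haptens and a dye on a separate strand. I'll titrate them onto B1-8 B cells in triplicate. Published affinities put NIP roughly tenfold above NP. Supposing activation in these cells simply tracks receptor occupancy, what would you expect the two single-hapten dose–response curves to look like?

Let's draw response against log concentration. With one hapten per junction, each binding site fills independently, so occupancy is the free concentration divided by that concentration plus Kd. The receptor's two arms give no avidity advantage, because a junction can hold only one of them. Changing Kd therefore slides the curve sideways without changing its shape or ceiling.

Now we ask whether the published ratio survives attachment to an oligonucleotide. The linker and charged scaffold could weaken binding, but with the same linker and position, most of that penalty is shared. Cancellation may be imperfect, since NP's phenol ionises nearer physiological pH than NIP's and is more sensitive to nearby charge. That could adjust the ratio, but erasing it would take a tenfold selective penalty against NIP, which we have no reason to expect.

Next we check whether the horizontal axes mean the same thing. The dye reports its own strand, so a junction missing its hapten strand would still be counted. However, HPLC and mass confirmation establish the conjugates, and both versions assemble through the same sequences. A 10 or 20% difference in assembly would barely affect a tenfold separation.

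Finally, we consider whether the cells deplete the tighter ligand. Roughly a million cells per millilitre with a hundred thousand receptors each supply less than a nanomolar concentration of sites. Monovalent affinities here are roughly in the submicromolar to micromolar range, so added and free concentrations will be nearly equal.

We therefore expect two parallel sigmoid curves with the same baseline and maximum, with NIP reaching half-maximum at about a tenth of the NP concentration. At NIP's midpoint, NP should give about 9% of maximum, and at NP's midpoint, NIP should give about 91%. If our titration stops short of saturating NP, its response will look lower simply because it has not yet reached the shared plateau.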